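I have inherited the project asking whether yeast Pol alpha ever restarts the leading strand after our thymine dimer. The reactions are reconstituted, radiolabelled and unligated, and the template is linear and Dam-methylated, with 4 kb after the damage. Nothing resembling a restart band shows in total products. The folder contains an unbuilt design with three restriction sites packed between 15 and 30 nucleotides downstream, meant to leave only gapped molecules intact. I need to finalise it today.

Packing them together would save short gaps, but I could also keep lagging-strand daughters, which can resist cutting that close. Restart gaps can run past 85 nucleotides, so I'll move the sites to 20, 55 and 85, each for a different enzyme. Could a faraway cut verify the survivors? No, the contaminants are duplex there as well. I need two-dimensional gels showing stalled and restart strands without Okazaki fragments. Since the spacing has only qualitative backing, I'll compare one, two and three enzymes, take the tightest clean window, and call my signal a minimum.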